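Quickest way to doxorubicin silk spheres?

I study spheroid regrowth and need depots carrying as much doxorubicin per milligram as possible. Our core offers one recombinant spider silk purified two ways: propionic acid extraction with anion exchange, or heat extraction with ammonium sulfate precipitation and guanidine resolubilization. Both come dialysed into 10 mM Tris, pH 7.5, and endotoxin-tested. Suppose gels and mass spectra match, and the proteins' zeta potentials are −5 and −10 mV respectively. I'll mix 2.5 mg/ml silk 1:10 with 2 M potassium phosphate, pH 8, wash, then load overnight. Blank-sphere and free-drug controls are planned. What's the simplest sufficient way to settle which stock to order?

Doxorubicin is mostly cationic at pH 7.5, so the tempting shortcut is to order the −10 mV stock. But those readings describe soluble protein, and they are small and close together. Your drug will meet particles formed by abrupt salting out, which buries some residues and exposes others. It also binds through hydrophobic contacts and penetrates the interior, so packing can matter as much as charge.

Could you call the stocks equivalent because the gels and spectra match? That establishes the same intact chain and argues against chemical damage from acid or heat. It says little about conformation or association. Propionic acid changes silk structure while extracting it, whereas heating, precipitation and guanidine take the protein through aggregation and unfolding. Silk can retain such history as oligomers or beta-sheet nuclei, even after dialysis into identical buffer. Anion exchange may also remove drug-binding nucleic acid fragments that the other route leaves behind. The two stocks could therefore make spheres with substantially different capacities, and I wouldn't bet on the direction.

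Leftover guanidine or ammonium sulfate worries me much less, since dialysis removes most of it and molar phosphate swamps the remainder. Endotoxin has already been tested, and your blank spheres will reveal carrier effects on regrowth. None of that ranks loading, though.

Ask the core for a small aliquot of each and make three little batches per stock side by side, using your exact protocol. Load overnight with enough doxorubicin that some remains free, then measure absorbance near 480 nm in the supernatants and washes. Include a silk-free drug tube, because doxorubicin lost to plastic or precipitation would otherwise count as loaded. Divide uptake by the mass of spheres actually recovered, since the stocks may precipitate with different yields. Order whichever retains more per milligram, or the cheaper one if the difference falls within batch scatter. I'm quite confident that this overnight comparison is enough, as it measures the very property you are buying.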